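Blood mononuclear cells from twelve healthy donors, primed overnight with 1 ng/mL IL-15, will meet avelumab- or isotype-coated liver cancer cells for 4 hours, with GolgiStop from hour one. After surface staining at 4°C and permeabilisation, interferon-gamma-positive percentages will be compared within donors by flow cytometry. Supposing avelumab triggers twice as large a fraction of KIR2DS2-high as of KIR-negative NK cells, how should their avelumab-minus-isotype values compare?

Your subtraction works provided that everything other than the antibody acts similarly in the paired wells. IL-15 and overnight handling could raise background interferon-gamma more in one subset, but each subset has its own isotype value, which shares that history and the tumour exposure. What remains is that cells already positive cannot be counted again. To erase a twofold difference this way, background in the KIR2DS2-high cells would have to approach half the population, which is implausible with 1 ng/mL IL-15. Backgrounds of roughly a few percent would barely move the ratio. Any priming that improves the response to avelumab is already part of the twofold difference you suppose.

Avelumab also does more than label the targets, since it blocks PD-L1 and could bind PD-L1 on monocytes or activated NK cells. With coated, washed targets, however, little is free to transfer, and healthy blood NK cells carry little PD-1, so Fc engagement of CD16 should dominate.

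The remaining steps give little reason for subset bias. The monensin in GolgiStop traps cytokine in both subsets for the same three hours, cold staining comes after the response, and staining KIRs before the usual fixation and permeabilisation protects their detection.

You should expect the avelumab-minus-isotype value to be about twice as large in KIR2DS2-high cells as in KIR-negative cells within a donor. As an illustration, 13% minus 3% against 6% minus 1% gives ten points against five, despite the unequal backgrounds.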